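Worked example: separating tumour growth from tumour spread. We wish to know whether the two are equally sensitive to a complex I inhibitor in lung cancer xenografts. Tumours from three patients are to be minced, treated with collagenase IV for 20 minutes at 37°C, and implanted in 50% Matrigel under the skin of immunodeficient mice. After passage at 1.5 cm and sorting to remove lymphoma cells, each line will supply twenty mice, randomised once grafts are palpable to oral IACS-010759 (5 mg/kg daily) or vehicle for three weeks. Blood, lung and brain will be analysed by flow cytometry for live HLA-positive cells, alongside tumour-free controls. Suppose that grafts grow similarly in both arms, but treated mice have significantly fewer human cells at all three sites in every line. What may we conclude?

Digestion, passage and sorting precede randomisation, so their effects should cancel. Similar graft growth also removes the main confounder, that smaller tumours shed fewer cells.

Detection need not cancel, because only one arm's cells have experienced the drug, and tumour-free controls establish background rather than recovery. Lower HLA expression or greater fragility during processing could mimic reduced spread. However, HLA staining usually separates human from mouse cells widely, so expression would have to collapse in all three lines. Processing losses would have to affect both lightly handled blood and dissociated organs. Neither is a likely main explanation, and HLA intensity and dead-cell fractions in the existing data offer a check.

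Residual blood could also contribute to organ counts, making the sites less independent. Circulating tumour cells are usually scarce, however, and the retained volume is small, so this contribution is probably minor.

The supported conclusion is that, at this dose over three weeks in these three models, spread is more sensitive to IACS-010759 than subcutaneous growth is. Spread here means the burden of live circulating and disseminated cells. The result does not distinguish reduced shedding from poorer survival in transit or after arrival, nor establish an effect on overt metastases.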